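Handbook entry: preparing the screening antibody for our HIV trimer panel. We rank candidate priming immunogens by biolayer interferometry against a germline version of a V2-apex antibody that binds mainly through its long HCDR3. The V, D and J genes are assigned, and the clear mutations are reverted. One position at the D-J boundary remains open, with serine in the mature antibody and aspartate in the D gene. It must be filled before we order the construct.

1. Obtain deep heavy-chain repertoires from several unexposed donors. Vaccinees make their own junctions, whereas alignment reconstructs just one person's.
2. Search long HCDR3s for the reverted D-through-J pattern, with spacing preserved and the open position as a wildcard, because neither serine nor aspartate need be commonest.
3. Tally all twenty residues, counting each clonotype once per donor so that expanded clones cannot dominate.
4. Order the most frequent residue even if binding weakens, since keeping serine could flatter poor immunogens.
5. Recount without each donor in turn, and mark sparse, close or unstable results as uncertain.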